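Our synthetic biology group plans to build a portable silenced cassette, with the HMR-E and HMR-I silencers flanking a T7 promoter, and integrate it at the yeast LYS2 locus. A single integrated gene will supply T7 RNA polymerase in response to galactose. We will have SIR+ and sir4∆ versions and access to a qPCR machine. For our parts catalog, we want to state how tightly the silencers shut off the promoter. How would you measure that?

Measure it soon after induction, and test continuous galactose growth against that before adopting it. At native HMR, with abundant polymerase from a multicopy plasmid, repression is about 200-fold at two hours but only about 2.5-fold in cells grown in galactose throughout. The convenient culture could thus make a good part look poor. The gap has no known cause, and it isn't established for other loci or lower polymerase levels. Your design differs in both respects, so the comparison belongs in your first experiment.

1. Start both strains in 2% raffinose without galactose and let them reach an OD600 of about 0.7. Include versions with no polymerase gene, since an unsilenced reporter can make RNA without it.

2. Withdraw uninduced cells, then add one volume of prewarmed 20% galactose to nine volumes of culture. Keep the density constant by adding galactose medium.

3. Sample over the first few hours, including at two hours. In the HMR system, sir4∆ transcripts appear by 30 minutes and peak near four hours. With your single-copy gene, make sure the sir4∆ signal is strong at two hours before using that point.

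4. Separately, grow the same two strains continuously in galactose and harvest them at the same density.

5. Check by immunoblot that the two strains induce equal amounts of polymerase.

6. Perform RT-qPCR on total RNA using random primers. Don't substitute a fluorescent protein readout, as the T7 transcripts give no detectable functional protein.

7. For each schedule, calculate fold repression as (reporter/ACT1 in sir4∆) divided by (reporter/ACT1 in SIR+). Where SIR+ is below your detection limit, give a lower bound.

If the two schedules agree, use continuous growth for routine testing of this part. If the early block is much stronger, make timed induction your standard and print the induction time with every ratio in the catalog.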